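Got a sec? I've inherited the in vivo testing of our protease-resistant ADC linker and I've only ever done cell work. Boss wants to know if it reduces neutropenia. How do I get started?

Start by talking to your animal facility's veterinarian about a small, four-week repeat-dose rat study comparing your linker with the conventional one, on the same antibody with the same payload and drug loading. With MMAE, marrow injury from linker cleavage by neutrophil proteases seems to build over several doses, so a single dose could miss your linker's benefit. Approval can take a month or two, and facility staff can often do the dosing and bleeding. Check whether your predecessor left an approved protocol or dose data.

Rats are preferable because mice have a plasma carboxylesterase that cleaves valine-citrulline linkers and confuses the comparison. Assuming MMAE at about four drugs per antibody, I'd do this:

- Check that both conjugates are at least 95% monomeric and low in endotoxin. Allow about 120 mg of each.
- Pilot the conventional conjugate in two or three rats per dose, starting at 10 mg/kg intravenously. It must lower neutrophils before you can show an improvement. If counts hold, continue weekly before escalating. If depletion is severe, lower the dose.
- Give vehicle, comparator or your conjugate at the chosen dose on days 1, 8, 15 and 22, using six Sprague Dawley rats per group, all one sex and about eight weeks old.
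- Get absolute neutrophil, reticulocyte and platelet counts before each dose and on days 5 and 29, then collect sternum and femur for histology. Weigh daily and agree on humane endpoints beforehand.
- Freeze plasma at one hour and 1, 3 and 7 days after the first dose for conjugate and free payload measurements, with the vet checking total blood volume.

Success means better preserved neutrophils on days 22 and 29 at similar conjugate exposure, backed by histology. An early difference may reflect hydrophobicity, so to credit protease resistance, include a cleavable control of similar hydrophobicity, such as a stereoisomer of your linker. You'll also need a xenograft comparison eventually, since a resistant linker might release less drug in tumors.

Book the hematology analyzer before setting a dosing date, and confirm it has rat settings. Counts need fresh EDTA blood, mixed immediately and ideally run that day, because small samples clot easily.

While approval is pending, put your cell skills to work by comparing both conjugates on human CD34-positive cells differentiating into neutrophils, with free payload as a control. If your facility lacks rat experience, outsource the animal study to a contract lab.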